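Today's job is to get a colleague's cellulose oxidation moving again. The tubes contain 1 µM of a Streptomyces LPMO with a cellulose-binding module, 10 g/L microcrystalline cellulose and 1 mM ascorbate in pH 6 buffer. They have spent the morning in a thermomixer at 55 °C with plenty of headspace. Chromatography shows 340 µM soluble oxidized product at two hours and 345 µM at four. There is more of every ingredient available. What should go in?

Four warm, aerated hours make me want to write off the ascorbate, but nothing here shows that it is gone. At roughly one molecule per cut, 345 divided by 1,000 accounts for about a third. Even allowing for side reactions and oxidized sites on the solid, I could have inactive enzyme sitting in usable reductant. Being below the melting temperature would not protect it from oxidative damage.

Topping up everything is no safe bet either. Surplus ascorbate can reduce what new enzyme delivers, probably through excess hydrogen peroxide. That mechanism is inferred, and I need to measure the penalty for this protein.

I'll make five portions of the suspension. The key one gets only 1 µM copper-loaded LPMO. The others get 1 mM ascorbate, enzyme with ascorbate, 10 g/L cellulose with ascorbate, or no supplement. Twenty hours later, I'll treat the filtrates with endoglucanase and measure oxidized dimers and trimers, adjusting for dilution.

If enzyme alone revives production while the enzyme-free additions match the control, inactivation was the cause. I'll leave ascorbate out unless it improves on enzyme alone.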